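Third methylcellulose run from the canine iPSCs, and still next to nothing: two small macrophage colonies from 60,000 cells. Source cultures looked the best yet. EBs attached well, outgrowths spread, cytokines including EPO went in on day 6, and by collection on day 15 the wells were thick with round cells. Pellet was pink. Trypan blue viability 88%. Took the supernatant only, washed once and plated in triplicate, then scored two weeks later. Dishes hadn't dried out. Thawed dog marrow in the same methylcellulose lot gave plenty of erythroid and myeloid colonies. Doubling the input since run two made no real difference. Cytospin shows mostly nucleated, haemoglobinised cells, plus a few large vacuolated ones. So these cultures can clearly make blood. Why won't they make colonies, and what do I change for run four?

You're most likely harvesting about a week too late. In dog cultures like these, progenitors peak around days 6 to 7, as round cells first appear, and can be gone by day 9. The pink pellet and haemoglobinised cells indicate erythroblasts already past forming colonies, so plating more won't help. For run four:

- Harvest on days 6, 7 and 8 after EB plating, at 20,000 cells per dish, since your line's window may differ. Keep the floaters at the day 6 medium change.
- Dissociate the attached layer with Accutase and plate it separately, since you may be leaving progenitors behind.
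- Withhold EPO from half the wells until methylcellulose, as it drives erythroid maturation. Use SCF, TPO and FLT3L at about 50 ng/mL each.
- Expect mainly small, primitive-type erythroid colonies. Score at days 5 to 7 as well as 14, because these can fade early.

If every condition fails, try 3 µM CHIR99021 plus 6 µM SB431542 on days 2 to 4, which favours definitive progenitors in human cultures, and recheck the timing.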